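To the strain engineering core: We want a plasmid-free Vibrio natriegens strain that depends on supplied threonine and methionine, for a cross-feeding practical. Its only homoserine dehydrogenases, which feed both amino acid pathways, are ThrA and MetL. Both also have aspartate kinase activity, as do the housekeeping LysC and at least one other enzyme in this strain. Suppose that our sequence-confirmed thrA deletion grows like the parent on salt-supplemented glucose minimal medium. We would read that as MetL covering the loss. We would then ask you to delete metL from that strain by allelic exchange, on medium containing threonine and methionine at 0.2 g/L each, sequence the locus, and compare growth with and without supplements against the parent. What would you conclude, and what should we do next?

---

Growth without supplements requires homoserine, so if ThrA and MetL are the only enzymes that make it, MetL must be supplying it in your deletion strain. Carried-over nutrients could support a few divisions, but hardly growth matching the parent. The same result answers the worry that the deletion silenced thrB and thrC, which normally lie downstream, because the cells still make their own threonine.

The more serious question is whether removing metL takes away something your supplements cannot replace. Aspartate kinase also feeds lysine and diaminopimelate synthesis, and cells without diaminopimelate cannot build a sound wall. However, you retain LysC and at least one other kinase. Could the supplements shut those down? From general knowledge of these enzymes, LysC responds mainly to lysine, which you are not adding, so it should keep working even if threonine inhibits another kinase. I see no reason to add diaminopimelate.

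Aspartate semialdehyde might instead accumulate behind the block. But it still has an outlet into the lysine branch, and you are removing two of the kinases that drive its production, so toxicity seems unlikely. Nor should the mutant starve during the exchange, since both end products will be present. Isoleucine is made from threonine, so it is covered too. At 0.2 g/L the supplements might limit the final density of a heavy culture, but that would not obscure the difference between growth and no growth.

Finally, the remaining kinases cannot bypass the deletion, because making the precursor does not replace the dehydrogenase step. Allelic exchange can return the wild-type allele, but your sequencing will reveal that.

I would therefore conclude, with good confidence, that MetL covers the loss of ThrA on this medium. I expect the double mutant to grow with threonine and methionine and fail without them, while the parent grows in both conditions. Send us the thrA strain, and we will proceed with the metL deletion, sequencing and growth comparison as you propose.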